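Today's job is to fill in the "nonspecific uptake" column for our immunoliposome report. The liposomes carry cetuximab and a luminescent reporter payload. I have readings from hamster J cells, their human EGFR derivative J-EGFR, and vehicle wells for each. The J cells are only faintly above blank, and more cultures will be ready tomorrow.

I could paste in the J values, but hamster EGFR may bind cetuximab even though mouse EGFR does not. That is not firmly established, so I need to test it. Tomorrow I will dose both lines with and without free cetuximab, added an hour ahead and left on, titrating from 80 µg/mL to a plateau. After blank subtraction, the blocked J-EGFR reading goes in the column. If blocking also reproducibly lowers the J signal, the lost portion probably came through the hamster receptor, and I should not label it nonspecific.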